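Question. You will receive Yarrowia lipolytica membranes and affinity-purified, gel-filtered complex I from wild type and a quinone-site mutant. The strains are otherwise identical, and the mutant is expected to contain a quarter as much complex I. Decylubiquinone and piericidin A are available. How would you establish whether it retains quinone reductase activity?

Model answer. Following substrate loss measures every catalyst present, and so overstates a weak one. Likewise, pelleted Gag protein can overstate the formation of non-infectious particles, probably because membrane debris carrying it sediments too.

Here the additional catalyst is NDH2, a piericidin-insensitive NADH dehydrogenase that occurs in the membranes and co-purifies variably through both columns. With NADH, an inactive mutant could appear active and resistant.

I would assay even the purified enzyme with 200 µM deamino-NADH, which NDH2 essentially does not oxidize, and 200 µM decylubiquinone, with and without 1 µM piericidin. A rate that is unaffected by piericidin and matches inhibited wild type is background. I would normalize only rates clearly above this, because correcting for one-quarter content quadruples background into apparent activity.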